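A biochemist whose samples agree at one hour and two naturally assumes that the reaction is over. But small amounts of ACF, an enzyme that moves DNA's packaging beads, can leave a lopsided bead in the normal position for hours before carrying it onward, probably because the system settles slowly. Looking normal can be just a stage.

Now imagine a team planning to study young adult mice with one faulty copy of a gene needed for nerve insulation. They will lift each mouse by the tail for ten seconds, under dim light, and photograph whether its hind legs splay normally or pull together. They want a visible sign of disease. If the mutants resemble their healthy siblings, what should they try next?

Their test allows enough time for a severe defect, and such deadlines tend to erase effects that arrive slowly. The splayed legs, like the well-placed bead, may be on their way somewhere else. Mice with real nerve damage would be passed as healthy.

Mildly affected animals can hold the splay for a minute or two and then gradually lose it, while most healthy ones keep it for six, though these timings rest on one mouse model. Before giving up, the team should get ethical approval to film one continuous six-minute suspension, and compare the angle between the hind legs in mutants and siblings at 1–2 and 4–5 minutes.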